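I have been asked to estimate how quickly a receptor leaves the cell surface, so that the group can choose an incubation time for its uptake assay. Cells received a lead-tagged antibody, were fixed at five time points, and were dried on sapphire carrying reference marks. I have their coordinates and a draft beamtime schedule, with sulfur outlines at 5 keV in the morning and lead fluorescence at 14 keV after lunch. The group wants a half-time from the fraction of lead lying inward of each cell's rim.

A hasty half-time could make uptake look too fast. Fixation and drying do not guarantee that a cell keeps its size under a 5 keV beam. If it contracts in the morning, surface antibody will sit inside the old rim by afternoon, and I will count it as internalised. The reference marks would align perfectly, since they only track the sapphire.

So I am reversing the schedule. Every lead map, across all five time points, must be finished before any of these cells sees 5 keV.

The suspected cause is dose, which is roughly tenfold higher at the lower energy for equal fluence. That is unproven, and other groups' experience varies, so I need my own checks. My plan is as follows.

1. I will photograph all the cells before exposure, and use spares for focusing and choosing dwell times.
2. I will keep 14 keV, since I want the lowest energy that gives a good lead peak.
3. I will collect the whole lead series with full spectra. Wherever native elements already outline a cell, it needs no further scan.
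4. Only then will I map sulfur, at the shortest dwell that shows the rim, because contraction can happen during this scan too.
5. I will take new photographs, compare dimensions, and look for distortion along the slow scan axis.
6. After fitting the spectra and registering on the marks, I will compare each rim with zinc from the first scan. If they disagree by more than about a beam width, I will reduce the dose or use the zinc edge or original photograph.
7. Pb Mα at 2.35 keV overlaps S Kα at 2.31 keV. I will subtract the Pb Lα map, scaled using a sulfur-free lead standard, only where the maps align. Otherwise I will outline with phosphorus.

Then I can calculate the inward fractions and fit the time course.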